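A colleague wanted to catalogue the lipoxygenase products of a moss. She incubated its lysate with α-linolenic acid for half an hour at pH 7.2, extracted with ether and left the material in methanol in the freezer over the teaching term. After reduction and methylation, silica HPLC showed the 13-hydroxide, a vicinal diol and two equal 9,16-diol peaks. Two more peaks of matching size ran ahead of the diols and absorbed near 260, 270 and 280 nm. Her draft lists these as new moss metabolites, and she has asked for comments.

The two new compounds may have formed in the vial. Her diols suggest a leukotriene A-type epoxide. Although leukotriene A4 hydrolyzes in seconds, the 15,16-epoxytriene from α-linolenic acid can apparently outlast both incubation and ether extraction. Methanol then slowly opens it to equal amounts of two 9-methoxy-16-hydroxy diastereomers.

Ultraviolet spectra cannot distinguish these from diols, so she should collect the peaks for GC/MS. As silylated methyl esters, the adducts have a calculated mass of 410 and the diols 468. After hydrogenation, a fragment at m/z 201 rather than 259 would place the methoxy group at C9.

Survival has been inferred in only one enzyme system, so she should also repeat the incubation. She should extract with minimal acid, remove water, evaporate without heat and analyze a portion immediately. The remainder should be divided between methanol and dry acetonitrile and kept under argon at −80°C. If the pair grows only in methanol, her draft should call it a solvent artifact and count it with the hydrolysis diols as epoxide formed.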